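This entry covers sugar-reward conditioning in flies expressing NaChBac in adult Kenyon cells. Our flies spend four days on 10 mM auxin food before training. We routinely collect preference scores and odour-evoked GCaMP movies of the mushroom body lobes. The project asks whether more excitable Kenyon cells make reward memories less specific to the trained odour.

1. Reserve flies for in vivo somatic patching on day four. By training day, lobe and calyx calcium can look normal although spiking has almost stopped.
2. Record about ten cells each from NaChBac flies and auxin-fed flies without the channel, so that diet cannot explain a difference.
3. Hold near −60 mV and give one-second steps from −40 to +100 pA, 10 pA apart. Extend the range if needed, since controls must fire reliably.
4. Plot fast, narrow spikes against current, because this decides whether excitability rose. Tally plateaus over 100 ms separately, as they would inflate the count.
5. Compare input resistance, since leaky recordings can also reduce firing.
6. If patching is unavailable, average odour-evoked ΔF/F across every soma. Cell bodies retain the deficit that lobes conceal, and dropping non-responders would hide it.
7. If firing has fallen, choose and validate another manipulation, because these flies cannot test hyperexcitability. Cutting induction to two days will not restore spiking. Weaker expression might excite the cells, but that is only a modelling prediction and needs the same recordings.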